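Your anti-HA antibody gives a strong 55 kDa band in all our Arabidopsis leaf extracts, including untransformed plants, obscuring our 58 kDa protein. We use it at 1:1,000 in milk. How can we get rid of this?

That band is almost certainly the Rubisco large subunit, which is abundant enough in leaves to bind antibodies nonspecifically. Check that it overlays the main Ponceau band, and probe a strip of untransformed extract with secondary alone. If the band persists, dilute or replace the secondary. Otherwise, try these in order:

1. Dilute the anti-HA to 1:3,000 and 1:5,000 in 5% milk in TBST, load 10 to 15 µg of protein, and wash four times for ten minutes.
2. Run an 8% gel until the 40 kDa marker nears the bottom, to help separate your protein from Rubisco.
3. Deplete Rubisco from a native extract with about 0.1% protamine sulfate for 30 minutes on ice, then spin. Blot both pellet and supernatant, since your protein may precipitate too.
4. If your protein is scarce, enrich it on anti-HA beads. IgG heavy chain also runs at 50 to 55 kDa, so use covalently coupled beads and detect with HRP-conjugated anti-HA or a light-chain-specific secondary.

The first two can be combined on your next blot, with untransformed extract in the neighbouring lane. If your promoter is active in roots, they offer a nearly Rubisco-free sample. Should the band still interfere, try a different antibody, such as the rat monoclonal 3F10.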